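Leftover genes for a surface sugar remain in E. coli K-12, although it no longer makes that sugar. When the strain is used to attach foreign sugars to a vaccine protein, those genes can leave most of the protein bare, possibly by competing for precursors.

The bacterium can also spoil a kinase assay. A substrate purified from it may already be phosphorylated, probably by the host, and a gel then credits that phosphate to the added kinase. Each time, a supposedly blank host shapes the result.

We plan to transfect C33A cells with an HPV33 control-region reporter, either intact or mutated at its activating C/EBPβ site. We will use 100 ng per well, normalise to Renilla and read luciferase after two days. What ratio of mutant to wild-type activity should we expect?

This plan also treats one stock as neutral, so its quirks will read as properties of the test material.

| Case | Host's quirk | False conclusion |
|---|---|---|
| Sugar attachment | Leftover genes | The pathway is poor |
| Kinase assay | Prior phosphate | The kinase did it all |
| Reporter | Possibly missing coactivators | The site is dispensable |

The bacterial problems can be deleted or stripped off, whereas a deficiency calls for another host.

Be prepared for a ratio near 1, although such mutations can give about 0.25 in HeLa. This is a particular fact about C33A, possibly due to its shortage of the chromatin remodellers BRM and BRG1. Reports conflict, so check your own stock. Overexpressing C/EBPβ won't do, because it stimulates the promoter in C33A anyway. Before adopting any effect size, pilot both plasmids in C33A and HeLa, with a known activating-site mutant as the positive control.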